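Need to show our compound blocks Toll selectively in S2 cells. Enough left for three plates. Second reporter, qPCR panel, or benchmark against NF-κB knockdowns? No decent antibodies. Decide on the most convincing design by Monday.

Go with a small qPCR panel, comparing Toll and Imd stimulation across the same compound doses. Selectivity is most convincing when Toll output falls while an activated sister NF-κB pathway keeps working, and endogenous transcripts avoid luciferase inhibition artifacts.

Run the three plates as independent repeats on different days. On each 96-well plate, cross buffer, Spätzle and E. coli peptidoglycan with vehicle and five threefold doses spanning your IC50, in triplicate (54 wells). Use submaximal ligand doses, pretreat for an hour with matched DMSO at 0.5% or less, and harvest at about six hours. Measure Drosomycin for Toll, Diptericin for Imd and RpL32 for normalization.

Use spare wells for viability at the top two doses and for cells given MyD88, imd or lacZ dsRNA three days earlier. Those benchmarks cost no compound and separate the pathways better than NF-κB knockdowns, since Spätzle can need Relish as well as Dorsal to activate the Drosomycin promoter in S2 cells. That may not hold in every stock, so check yours with Spätzle before using Relish as an Imd-only benchmark. Aim for at least a tenfold gap between Toll inhibition and any Imd inhibition or toxicity.

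Pilot both ligands without compound first. If Diptericin induction is weak, prime all cells with 1 µM 20-hydroxyecdysone for 24 hours. A second, Imd-responsive reporter in the same layout is the better choice only if you can't handle that many RNA samples.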